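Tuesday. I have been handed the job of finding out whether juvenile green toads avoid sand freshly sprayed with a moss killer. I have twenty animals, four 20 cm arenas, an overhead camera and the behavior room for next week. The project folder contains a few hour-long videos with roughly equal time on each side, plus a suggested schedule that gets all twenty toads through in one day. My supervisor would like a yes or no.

What would an hour actually show me? A toad might crouch where I put it, or wander without having chosen a place to rest. I could get 50% even if it would spend most of the day on clean sand. So the old videos are inconclusive, and no confidence interval from them could exclude strong avoidance later. Twenty more such videos would share that weakness.

I need about 24 hours per toad, which means five rounds of four, freshly sprayed each time. I must borrow an infrared lamp and keep both halves equally damp. I can save labor by reading one frame every quarter hour, since that costs very little accuracy.

I will discard positions in the middle 2.5 cm, work out 100 × sprayed / (sprayed + clean) per toad, and run a Wilcoxon signed-rank test against 50%.

The minimum duration is not established, so after round one I will check that each toad crossed over and plot hourly and cumulative occupancy. If it is still drifting, I will record longer. My answer will apply to sprayed sand, since avoidance could be weaker on real soil.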